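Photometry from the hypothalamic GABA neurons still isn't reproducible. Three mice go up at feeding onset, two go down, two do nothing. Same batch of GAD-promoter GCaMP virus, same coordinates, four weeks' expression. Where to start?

Start with histology on all seven mice. My best bet is that the fibres sample different populations, since neighbouring hypothalamic GABA neurons can respond oppositely. Many lateral hypothalamic cells rise with feeding, while arcuate AgRP cells fall. Map tips and expression blind to the responses.

Before perfusing, record once more with matched fasting, food and time of day, aligning separately to food presentation and first bite. Similar deflections in the 405 nm channel suggest movement, while flat mice without spontaneous transients probably have poor expression or misplaced fibres.

If response follows location, inject less, around 100 nl, and tighten targeting. Otherwise, check specificity with Vgat in situ, because short GAD promoters can leak. The fallback is Cre-dependent GCaMP in Vgat-Cre mice, with single-cell imaging if responses stay mixed.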